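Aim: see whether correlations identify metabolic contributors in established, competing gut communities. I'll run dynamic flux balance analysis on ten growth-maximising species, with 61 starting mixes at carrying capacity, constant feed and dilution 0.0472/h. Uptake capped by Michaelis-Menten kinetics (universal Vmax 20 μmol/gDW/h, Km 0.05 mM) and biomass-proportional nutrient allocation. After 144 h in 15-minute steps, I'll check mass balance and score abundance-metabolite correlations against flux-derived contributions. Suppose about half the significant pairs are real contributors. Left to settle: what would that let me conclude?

The score responds to any variation linking final abundances to metabolites, whether or not the species are growing or competing. Persistence requires growth to match dilution at 0.0472/h, so the uptake cap needs checking.

A Vmax of 20 μmol/gDW/h is 0.02 mmol/gDW/h, about a thousandth of customary values. At a rough yield of 0.03–0.1 gDW per mmol of sugar, it supports only 0.0006–0.002/h. Even ten such substrates used together would fall short, before any maintenance cost. Every species should therefore wash out. Over 144 h, dilution leaves about 0.1% of nongrowing biomass, or roughly 0.5% with growth at 0.01/h.

The planned check would miss this, because washout conserves mass. Residual abundances would still reflect the starting mixes, and their small fluxes would still generate metabolite differences. Since correlation ignores absolute scale, significant pairs and plausible precision could appear with no established community at all.

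The 50% figure would therefore describe declining inocula with little competition, and would not answer the stated question. Check whether 20 mmol/gDW/h was intended, correct the units and rerun. Before scoring, confirm that absolute biomass plateaus, surviving species grow at the dilution rate and limiting nutrients are drawn down.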